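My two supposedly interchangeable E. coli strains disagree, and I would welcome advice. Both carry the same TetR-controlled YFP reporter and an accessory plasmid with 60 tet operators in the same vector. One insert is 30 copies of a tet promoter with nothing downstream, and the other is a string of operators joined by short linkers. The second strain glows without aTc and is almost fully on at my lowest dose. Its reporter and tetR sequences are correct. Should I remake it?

Remaking it would probably give you the same behavior. Operators freed from their promoters are stronger TetR decoys, even when those promoters had no gene to transcribe. Less repressor remains for your reporter, so background rises, fold induction shrinks and less aTc is needed.

First, digest both plasmids to check that neither array has shortened. Next, continue your dilutions downward until the second strain reaches its uninduced plateau, and include an empty-vector strain as the reference.

To make the strains agree, reduce the linker-joined array. Try 10, 20 and 40 operators alongside your two existing inserts. Fit each response with a Hill curve plus a baseline, omitting the midpoint for nearly flat curves. Plot midpoint, leak and fold induction against operators per plasmid multiplied by plasmid copy number. Then choose the shortest array that behaves like your promoter version.

You need that series because no general conversion factor exists. The bacterial evidence covers only one repressor, strain and backbone, and whether transcription initiation or spacing causes the difference remains unsettled.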